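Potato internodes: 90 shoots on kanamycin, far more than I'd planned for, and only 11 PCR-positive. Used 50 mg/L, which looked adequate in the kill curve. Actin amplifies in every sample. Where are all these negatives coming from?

They are most likely escapes, which are common with potato on kanamycin. Good actin amplification makes poor DNA unlikely. A kill curve tends to overestimate selection because, in a real transformation, resistant callus and surviving Agrobacterium can shelter neighbouring cells.

I'd consider these causes, in order:

- Shoots regenerated beyond the reach of selection. Keep internodes flat and well spaced, transfer every two weeks, and favour shoots from callus touching the medium.
- Some pieces carried axillary buds. These shoot within a week or two without callus, so cut well clear of nodes and discard the early flush.
- The transgene PCR is missing positives. Check that a known positive still amplifies when diluted tenfold in wild-type DNA.

The quickest test is to recut the shoots and root them on 50 mg/L kanamycin alongside untransformed controls. Transformants usually root into the agar within two to three weeks, while escapes stall or bleach. Retest any negative that roots well with a second primer pair.

Next time, compare 75 and 100 mg/L during regeneration and run PCR only on shoots that root under selection. Meanwhile, 11 may be enough if they came from separate explants. Confirm them on new growth, including a vir gene PCR to exclude lingering bacteria.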